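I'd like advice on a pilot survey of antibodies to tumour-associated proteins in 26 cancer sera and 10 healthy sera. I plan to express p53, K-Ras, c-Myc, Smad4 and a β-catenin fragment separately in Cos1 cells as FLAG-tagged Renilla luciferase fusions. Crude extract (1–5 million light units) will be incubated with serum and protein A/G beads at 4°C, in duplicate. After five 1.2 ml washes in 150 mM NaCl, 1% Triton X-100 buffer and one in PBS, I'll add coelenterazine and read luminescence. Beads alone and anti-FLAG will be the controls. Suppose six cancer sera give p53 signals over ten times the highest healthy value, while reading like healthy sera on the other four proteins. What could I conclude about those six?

My first question is whether these sera could be capturing the luciferase or FLAG portion, since beads alone wouldn't reveal that. All five fusions carry the same tags, so tag antibodies or general stickiness should raise all five signals. Inputs differ by at most fivefold, and each protein is compared with healthy sera on the same extract. I can't see tag binding lifting p53 more than tenfold while leaving four others flat.

Could leftover extract or differences in total IgG do it? If each wash leaves roughly 50 μl out of 1.2 ml, six washes dilute free enzyme about a hundred-million-fold, leaving essentially nothing from five million units. Total IgG usually varies only two- or threefold, and overloading the beads would reduce capture. Neither would single out p53.

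I also wonder about indirect capture, because Cos1 cells contain SV40 large T antigen, which binds p53. Cross-reacting polyomavirus antibodies could pull down some fusion that way. However, this would require strong anti-T responses in six patients and none of the healthy donors, whereas p53 autoantibodies are well established in cancer at about this frequency. I consider it much less likely.

I would conclude that these six sera, about 23% of the cancer group, very probably contain antibodies to p53, most likely IgG, with the other four fusions serving as good controls for the tag. They show no detectable response to those four constructs. The result doesn't by itself establish a TP53 mutation in their tumours or the assay's diagnostic accuracy.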